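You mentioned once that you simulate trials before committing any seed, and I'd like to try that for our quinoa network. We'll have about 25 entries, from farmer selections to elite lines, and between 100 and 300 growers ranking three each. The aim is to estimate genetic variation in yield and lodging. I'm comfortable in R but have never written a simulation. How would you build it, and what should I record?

Write one function that simulates and analyses a trial, then repeat it.

- Draw 25 genetic values with `rnorm(25, 0, sg)` and allocate balanced trios to growers.
- Add plot noise with SD 1 and rank within farms. For lodging, include ties where nothing falls.
- Run your intended analysis. Thurstonian models match this scale, whereas Plackett-Luce scores need rescaling.
- Cross 100, 200 and 300 growers with `sg` of 0, 0.3, 0.6, 1, 2 and 3, allowing 20% dropout. Debug with ten runs each, then do 500.

Record the random seed, settings, realised and estimated genetic variance, interval, correlation of true and estimated values, failed fits, and entries always ranked first or last. Such entries get almost no weight in a two-stage analysis, so variance tends to come out low from `sg` around 2 upward. If lodging could be that variable, score percent lodged too.

Choose the smallest network with acceptable bias, coverage and interval width. Analyse the unranked values too, which exposes bugs and shows what ranking costs you.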